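Can a stronger mouse have a worse gait? After spinal compression it can, probably because greater pain makes it guard its paws. Swimming, which unloads them, gives a fairer test of movement.

Similarly, unconnected neurons can score highly in searches for excitatory links, because information measures also count one cell's firing predicting another's silence. Both scores admit an unintended contribution.

**Exercise.**

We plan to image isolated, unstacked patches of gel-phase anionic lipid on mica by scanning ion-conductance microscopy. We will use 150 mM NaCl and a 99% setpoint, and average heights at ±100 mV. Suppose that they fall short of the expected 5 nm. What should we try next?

**Solution.** Height here is inferred from a signal with more than one input, so a change in either looks the same. Charge is the counterpart of pain or predicted silence, because it alters the distance at which the pipette stops. An anionic bilayer on mica can average about 3 nm, falsely suggesting interdigitated chains.

That stopping distance is longest near zero charge and shortens with either sign, so averaging the biases does not cancel it. Subtract the heights to learn about charge: h(−100) − h(+100) is nearly proportional to the contrast with mica, and a negative value marks the lipid as more negative. For thickness, do as the swimming test does and change the measurement. With no stacked steps available, use atomic force microscopy at about 100 pN in the same solution.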